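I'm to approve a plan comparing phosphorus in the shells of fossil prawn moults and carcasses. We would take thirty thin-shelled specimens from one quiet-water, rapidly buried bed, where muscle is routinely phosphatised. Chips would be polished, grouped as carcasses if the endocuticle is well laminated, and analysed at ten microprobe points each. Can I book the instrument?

Everything hangs on the grouping, which uses a sign learned from differently built specimens. Such signs can lose their meaning when the build changes, while we go on reading them the old way. In molecular shuttles, an NMR signal that normally moves upfield as the ring changes position goes downfield once a porphyrin is attached, probably through folding. Chemists have to locate the ring by other signals.

Our sign comes from thick-shelled lobsters. If prawn moults keep their layers, they'll enter my carcass group and dilute any chemical difference.

They can keep them, right down to the fine inner laminae. The evidence is small, but enough to rule out sorting this way, so the booking must wait.

First I'll inspect whole specimens under visible and 365 nm light. Only those with muscle join the carcass group. For the moult group I want well-exposed bodies with cuticle-only spectra at several spots, ideally missing the carapace while otherwise articulated. Anything else stays out of the comparison, however good its lamination.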